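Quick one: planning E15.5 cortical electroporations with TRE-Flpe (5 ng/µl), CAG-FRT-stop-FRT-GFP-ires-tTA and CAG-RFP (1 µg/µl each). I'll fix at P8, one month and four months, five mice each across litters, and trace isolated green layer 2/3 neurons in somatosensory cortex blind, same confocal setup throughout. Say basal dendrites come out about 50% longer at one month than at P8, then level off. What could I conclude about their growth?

Your comparison depends on the label revealing equivalent neurons equally well at each age. GFP could be dimmer at P8, hiding thin tips and exaggerating later growth. However, it would have to hide a third of the arbor to explain your result, and the tTA feedback loop will have had nearly two weeks to fill these cells. Continued Flpe leak could also recruit cells later, but they would come from the same birth cohort, with no strong reason to have much longer dendrites.

The constructs also do more than label. Sustained tTA, Flpe and fluorescent protein expression could burden neurons and create a false plateau. That would require appreciable stunting or selective loss, which is unlikely if older cells retain smooth dendrites and normal somata without a marked fall in labelled numbers.

Fixation and sectioning matter too, since young tissue can shrink differently and larger arbors are more often cut. Shrinkage differences are unlikely to approach 50% with matched processing. Truncation would mainly understate growth, and should be minor if you trace arbors contained within thick sections.

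You could conclude that basal dendrites of these layer 2/3 neurons gain about 50% in length between P8 and one month, with little further net growth through four months. That is a biologically plausible result from a suitable design. It would not show exactly when growth stops within the first interval, or that individual branches are stable afterwards, since extension and retraction can balance.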